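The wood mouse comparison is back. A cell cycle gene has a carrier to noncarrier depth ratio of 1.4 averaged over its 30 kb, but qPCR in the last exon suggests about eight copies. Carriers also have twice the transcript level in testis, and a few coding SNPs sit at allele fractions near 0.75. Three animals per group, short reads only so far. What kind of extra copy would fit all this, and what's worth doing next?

My best bet is about six extra copies of roughly 4 kb of mappable sequence, either one piece including the last exon or the exons alone. That gives eight copies locally, averages 1.4 over 30 kb, and puts copy-specific variants at six in eight, or 0.75.

Replot depth in 250 to 500 bp windows, looking for a fourfold step containing those SNPs. Assemble clipped and discordant reads at its edges, then confirm the junctions by PCR in all six mice. If only exons rise, see whether those reads enter the next exon, indicating a retrocopy, or unfamiliar sequence, suggesting complete copies with introns too diverged to map. Use long reads from one carrier if the junctions are repetitive or unresolved, adding a splice-aware alignment because standard settings can miss retrocopies.

The doubled expression could be truncated or fusion transcripts, so compare 5′ and 3′ RT-qPCR and look for the SNPs in testis cDNA before inferring more full-length protein.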